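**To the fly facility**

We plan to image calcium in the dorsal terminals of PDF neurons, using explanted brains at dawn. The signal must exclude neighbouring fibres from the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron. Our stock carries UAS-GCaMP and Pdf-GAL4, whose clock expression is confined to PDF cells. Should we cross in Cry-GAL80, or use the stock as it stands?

**Reply**

Needing a whole group of cells excluded usually makes us cautious, because any that slip through are counted with the rest. Small tracer injections in mouse cortex, for example, miss the earliest-born neurons, which then get assigned to a class by default. GAL80 can be patchy too. With DvPdf-GAL4, one Cry-GAL80 copy turns off your two unwanted cells, yet spares PDF-positive small ventrolateral neurons that also contain CRY.

Escape, though, requires active GAL4 in the cells to be excluded. Both of your unwanted neurons are PDF-negative and lie outside your driver's pattern, so there is nothing in them to repress. Use the stock as it stands, outline the dorsal terminals as usual, and attribute their signal to PDF neurons.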